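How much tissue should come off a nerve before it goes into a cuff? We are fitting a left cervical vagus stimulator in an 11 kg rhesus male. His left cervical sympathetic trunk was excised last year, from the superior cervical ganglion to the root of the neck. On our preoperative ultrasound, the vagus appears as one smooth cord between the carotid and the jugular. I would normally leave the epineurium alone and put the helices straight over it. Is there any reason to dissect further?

Last year's excision settles this, and you can leave the epineurium intact.

Further dissection is warranted in a rhesus when the sympathetic trunk shares a covering with the vagus. An apparently single cord then contains two nerves, and stimulating both can speed the heart. Your animal's trunk has been removed on the same side, over the whole length where the cuff could sit. There is no trunk left to separate, so opening the epineurium would endanger vagal fascicles for no benefit.

Go ahead with your normal placement, taking care around any scar. Bluntly mobilize about 3 cm of nerve using vessel loops, seat the two contacts followed by the anchor, and measure impedance.

Before closing, do the routine functional check while he breathes spontaneously under propofol. Use biphasic pulses of 100 µs per phase at 30 Hz for 30 seconds, resting at least as long between trains and working upward from 0.2 mA. A repeatable drop in respiratory rate of more than 20% is the response you want, even if his pulse hardly moves.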